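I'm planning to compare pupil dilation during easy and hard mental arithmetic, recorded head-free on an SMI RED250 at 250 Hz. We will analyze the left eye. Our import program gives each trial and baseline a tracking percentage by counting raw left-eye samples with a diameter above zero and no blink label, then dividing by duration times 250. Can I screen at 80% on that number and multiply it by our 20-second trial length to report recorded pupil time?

Yes, you can use it for both purposes.

Tracking percentages mislead when they give credit for time without a pupil measurement. That happens with BeGaze's built-in tracking ratio in head-free RED250 recordings. Long gaps are labeled as blinks, blinks are not counted as lost, and a trial with an excellent score can be missing about a third of one eye's signal.

Your program works from the raw samples of the eye you will analyze, and it gives no credit for zeros or blinks. A six-second gap therefore lowers your score by 30 percentage points whether or not it carries a blink label. Your number already is the fraction of the trial with pupil data, so a separate audit would repeat the same calculation.

Multiply that fraction by 20 seconds as planned. A trial at 90% holds 18 seconds of measurements before any trimming around blinks. State the program's definition in your methods, apply your 80% screen, remove blinks as usual, and compare the two difficulty levels.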